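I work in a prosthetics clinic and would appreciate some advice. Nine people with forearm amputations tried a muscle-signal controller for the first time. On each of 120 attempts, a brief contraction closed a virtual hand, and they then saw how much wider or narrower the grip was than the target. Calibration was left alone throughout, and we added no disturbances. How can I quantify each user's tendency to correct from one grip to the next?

Your key decision is which attempts to count. First-time users must discover how contraction strength translates into grip width, and meanwhile they usually make large errors on the same side of the target. The standard regression applied to all 120 attempts would be dominated by these and would understate the later rate. Someone whose first guess was poor would look like a weak corrector.

Users settle at different times, so locate the stable period individually:

1. Put the signed grip errors in order and begin with attempts 111 to 120.
2. Estimate their center by robust regression with only an intercept, using bisquare weights.
3. Save the full width of the 95% confidence interval. With n attempts, this is twice t(0.975, n−1) multiplied by the standard error.
4. Repeat for 110 to 120, then 109 to 120, and onward until you have covered 1 to 120.
5. Treat the range with the minimum width as that user's steady state. The width generally shrinks as settled attempts come in and grows once you reach the learning phase.
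6. In this range alone, robustly regress e[t+1] − e[t] on the error e[t], keeping an intercept. The rate is the slope multiplied by −1.
7. List the rate, its confidence interval and the range for each user.

Before trusting a value, graph the errors with the range highlighted. They should hover around zero without a trend. Some range gets chosen even for a person who was still learning at the end, and a very brief one deserves suspicion. This selection rule has mainly simulation support, so move the start forward a few attempts and confirm that the rate holds. Simply taking the final thirty is also reasonable if everyone had settled by then, though it tends to be less precise.

Please do not tell clinicians that a rate of one means complete correction. Independent random errors give about that value too, so present each rate beside the result from shuffling the same attempts. If later sessions include surprise disturbances, regress the next error on disturbance size instead, and do not compare that quantity with this one.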